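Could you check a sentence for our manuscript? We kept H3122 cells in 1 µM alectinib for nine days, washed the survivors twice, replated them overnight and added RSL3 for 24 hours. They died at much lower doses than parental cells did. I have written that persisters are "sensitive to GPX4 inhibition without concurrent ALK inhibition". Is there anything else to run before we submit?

Data like yours come from cells dosed within a day of leaving alectinib, when ALK can still be switched off. RSL3 may therefore have acted as half of a combination.

Repeat the preparation and blot phosphorylated and total ALK at dosing and readout, beside parental cells and persisters maintained on drug. Your sentence needs the phospho/total ratio back near the parental level at both times. ERK and AKT cannot answer this, as bypass signalling can reactivate them. Until then, write "sensitive in inhibitor-free medium one day after washout" and add that ALK suppression may persist.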